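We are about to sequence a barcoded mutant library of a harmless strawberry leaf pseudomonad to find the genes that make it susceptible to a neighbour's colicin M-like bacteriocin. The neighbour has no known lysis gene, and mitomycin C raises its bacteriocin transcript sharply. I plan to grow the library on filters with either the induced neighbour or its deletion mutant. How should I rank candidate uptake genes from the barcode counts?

First make sure there is selection to rank. Induced bacteriocin may remain inside the producer, leaving you ranking noise. Grow both mixtures for 16 hours, dry the filters for 4 hours at about 33% relative humidity to release it, then regrow them unrinsed on fresh medium until hour 48.

This comes from syringacin M alone, so pilot it with your parental strain. Confirm that log10(sensitive CFU with mutant / sensitive CFU with producer) is positive. Then pool enough filters to offset drying deaths, and rank genes by barcode enrichment in dried producer versus dried mutant mixtures.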